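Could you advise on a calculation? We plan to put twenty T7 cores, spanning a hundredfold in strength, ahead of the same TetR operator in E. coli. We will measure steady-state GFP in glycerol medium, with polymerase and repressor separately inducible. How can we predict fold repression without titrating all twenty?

You would be carrying one inhibitor's performance across very different activities. Inhibition often leaves a remainder, which becomes substantial when the underlying activity is large. In cultured cells, a drug dose that abolishes one growth factor's signal only partly blocks the same signal from another, possibly through a neighbouring receptor. Your mechanism may differ, but assuming that TetR silences every core equally will exaggerate repression of the strong ones.

T7 promoters retain a leak, proportional to drive, however much repressor you add. Fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Here G is output, R is repressor level, and drive x is polymerase level divided by the core's activation constant, K_A.

Measure each promoter without polymerase to check background, β. On one reference core, titrate polymerase for α, K_A and m, leaving m free. Then titrate TetR to a clear plateau for K_R, n and δ, which belong to your operator arrangement. Each remaining core needs only its K_A, from unrepressed output at subsaturating polymerase. Finally, verify the predicted floor on a very different core.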